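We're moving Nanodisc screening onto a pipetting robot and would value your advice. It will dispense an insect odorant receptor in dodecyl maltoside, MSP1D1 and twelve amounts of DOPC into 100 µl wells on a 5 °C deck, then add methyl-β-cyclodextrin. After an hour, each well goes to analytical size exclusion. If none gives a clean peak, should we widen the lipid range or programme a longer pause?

Look first at what every well shares: an almost instantaneous addition to chilled components. Self-assembly can go astray when conditions change faster than the parts can reorganise, and a screen that holds this constant may fail from end to end.

For C12E8 mixtures, cold cyclodextrin treatment yields fewer and more uneven discs, probably because lipids exchange too slowly as the detergent is captured. I can't assume that for your detergent and receptor, but if it carries over, you might reject a lipid ratio that was right all along.

I'd vary temperature before either of your options. Keeping DOPC above its melting transition doesn't ensure good discs with cyclodextrin, and a longer pause is a poor bet. Run receptor-free wells at 5, 20 and 30 °C for 10, 15 and 60 minutes. A cold penalty should appear as shorter, wider peaks at 280 nm. Then test a little receptor, taking the lowest temperature that keeps both a sharp peak and its function. If 30 °C passes, programme 5 minutes on a heated position, a single cyclodextrin addition with immediate mixing, 10 more minutes there, and a return to the cold deck.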